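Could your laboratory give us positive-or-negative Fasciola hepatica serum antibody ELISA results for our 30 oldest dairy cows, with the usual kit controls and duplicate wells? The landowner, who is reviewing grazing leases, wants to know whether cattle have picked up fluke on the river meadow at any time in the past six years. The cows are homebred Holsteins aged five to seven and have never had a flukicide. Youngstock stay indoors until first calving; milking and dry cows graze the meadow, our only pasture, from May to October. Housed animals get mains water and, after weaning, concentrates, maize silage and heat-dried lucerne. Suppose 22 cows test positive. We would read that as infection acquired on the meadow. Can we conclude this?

The first thing to weigh is whether test error could produce 22 positives. Even at only 90% specificity, you would expect about three false positives among 30 uninfected cows. Cross-reaction, for example with rumen fluke, might contribute a few, but is a poor explanation for 22 on a validated Fasciola kit. Antibodies from colostrum disappear within months, so they cannot account for positives at five to seven years old.

Next comes timing. Antibodies do not date an infection, and untreated cows can carry fluke for a long while. However, your cows first went outside after calving, at about two years old, so even the oldest began grazing only about five years ago. All their grazing falls within the landowner's six years. Fading antibodies could hide an early infection, but would not undermine a positive.

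That leaves another source of infection. Homebred cows did not bring fluke from another farm, and they have no other pasture. Infection indoors would require cysts from snail habitat to arrive in water or forage. Mains water is not a credible route, nor are concentrates, maize silage or heat-dried lucerne, and the ration includes no fresh-cut grass. Calves eat little forage before weaning, and an occasional infection then or before birth could not reasonably explain nearly three quarters of these cows being positive at least five years later.

So yes, with valid kit controls, 22 positives would support the conclusion that cattle picked up fluke on the river meadow within the past six years. They would not identify the year or show which cows still carry live fluke, but the landowner's question requires neither. Go ahead with testing the 30 cows as planned.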